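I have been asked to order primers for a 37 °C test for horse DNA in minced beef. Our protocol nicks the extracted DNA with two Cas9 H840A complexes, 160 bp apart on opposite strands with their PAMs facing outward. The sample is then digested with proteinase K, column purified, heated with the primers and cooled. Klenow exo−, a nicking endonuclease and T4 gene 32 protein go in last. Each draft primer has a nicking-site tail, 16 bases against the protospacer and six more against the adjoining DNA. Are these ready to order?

The thing to settle is how much of each primer can pair with the strand made by its partner.

Six bases past the protospacer would worry me if Cas9 were still on the DNA during copying. Klenow apparently cannot push it off, so the first strands would stop at the inner edge of the far protospacer. The partner primer would have only its 3′ overhang to hold on with, and that piece would need a melting temperature (Tm) above 50 °C by itself.

Our samples, however, go through proteinase K and a column before they meet the polymerase. No Cas9 remains, and the primers get onto the template by heating and cooling. Klenow can copy through the far protospacer, so all 22 target-binding bases have something to pair with. The ordinary calculation is the right one, and I will proceed as follows.

1. I will confirm that each primer complements the nicked strand, points toward the other site and carries its nicking site in the 5′ tail.
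2. I will calculate a nearest-neighbor Tm over all 22 bases at our salt and primer concentrations. The tail stays out because it does not match the original template.
3. I will check that the two values are similar and comfortably above the reaction temperature, since gene 32 protein loosens duplexes.
4. I will screen for hairpins, primer dimers and matches to cattle DNA.
5. I will run the protocol as written on horse DNA, beef DNA and water, reading the product with a probe against its middle so that dimers are not scored as horse.

If the drafts pass the first four checks, I will order them as they are. Nothing in this workflow calls for longer overhangs.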